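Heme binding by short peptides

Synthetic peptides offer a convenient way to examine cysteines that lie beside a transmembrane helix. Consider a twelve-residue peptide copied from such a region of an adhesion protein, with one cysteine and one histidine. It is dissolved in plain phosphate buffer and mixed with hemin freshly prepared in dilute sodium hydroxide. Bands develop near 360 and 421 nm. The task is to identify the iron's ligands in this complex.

Read these bands in the standard way, as suggesting a thiolate plus a nitrogen donor. When a membrane fragment is purified in detergent, a ligand can detach while heme remains bound, so assignment should wait for a comparison of two detergents. This peptide complex has never met detergent, which makes that comparison unnecessary. Blank against the phosphate buffer, record hemin alone as a control, and test peptides lacking the cysteine or the histidine for altered band shapes. Confirm thiolate ligation by electron paramagnetic resonance, and limit the conclusion to the peptide.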